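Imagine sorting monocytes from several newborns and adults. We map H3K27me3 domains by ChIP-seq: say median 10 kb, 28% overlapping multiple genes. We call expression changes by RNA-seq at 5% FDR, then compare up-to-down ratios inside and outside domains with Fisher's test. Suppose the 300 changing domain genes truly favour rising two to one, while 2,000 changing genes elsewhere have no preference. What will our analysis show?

We expect about 200 rising and 100 falling genes inside domains, against about 1,000 of each outside. That gives an odds ratio of 2. The standard error of its logarithm is the square root of the summed reciprocals of the four counts, about 0.13, so the log odds ratio of 0.69 lies roughly 5.3 standard errors from zero.

Fisher's test treats genes as independent, and we might wonder whether neighbours sharing a domain move together and inflate our evidence. To lose significance, however, we would need clustering to increase the variance about sevenfold, as it might if our 300 genes came from a few dozen coordinated blocks. Our domains have a median length of only 10 kb, and just 28% overlap multiple genes, usually perhaps two or three, which need not all be changing. Even if we generously doubled the variance, we would remain about 3.8 standard errors from zero, with p near 0.0002. Shared domains do not change the conclusion.

Our analysis will therefore show a clear excess of rising genes within H3K27me3 domains, about 67% against 50% elsewhere. Allowing for sampling variation, we should see an odds ratio near 2, a 95% confidence interval of roughly 1.5 to 2.6, and a Fisher's p-value on the order of one in ten million, correctly detecting the real preference.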